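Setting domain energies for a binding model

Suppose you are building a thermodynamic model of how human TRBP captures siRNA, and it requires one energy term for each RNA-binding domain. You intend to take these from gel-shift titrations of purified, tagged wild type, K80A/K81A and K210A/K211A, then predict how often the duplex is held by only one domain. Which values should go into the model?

Establish what each Kd describes before entering it. Both mutants bind siRNA more weakly and give one shifted band, which looks like simple binding by the surviving domain. However, that band runs behind the wild-type complex and contains extra protein copies. A model that treats it as 1:1 carries the wrong species into every prediction.

1. Mix each variant, including wild type, at 330, 650 and 1,300 nM with 300 nM siRNA in 150 mM NaCl.
2. Size the mixtures on Superdex 200. Expect mutant complexes to grow, while wild type stays steady from 650 to 1,300 nM.
3. Run RNA alone and each protein alone, since it is unsettled whether assembly requires RNA.
4. Use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only for binding steps with the same stoichiometry.

For an oversized or growing complex, record the apparent Kd with its size and keep it out of the domain energy terms. To obtain a domain's own affinity, start with the isolated domain, confirm that it is monomeric, and titrate that.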